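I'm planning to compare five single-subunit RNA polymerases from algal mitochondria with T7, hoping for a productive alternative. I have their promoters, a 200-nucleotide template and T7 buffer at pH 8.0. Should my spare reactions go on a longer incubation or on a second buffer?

You're applying one enzyme's recipe to enzymes of quite different origin. Whenever requirements differ, the candidate least suited to the recipe gets underrated. Lung cells derived from stem cells, for instance, lose identity markers when grown with the helper cells that their natural counterparts require. Your algal enzymes could likewise look poor merely because pH 8.0 suits T7, and waiting longer wouldn't reveal why.

Take the second buffer, and make it 40 mM MES at pH 6.5. Some genome-mined phage polymerases peak narrowly there, at about two to six times their output in T7 buffer, with most of the gain still hidden at 7.0. That evidence is slim and doesn't cover algae, so treat it as a lead. Compare purified RNA yields in both buffers in your first screen, before dropping anything.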